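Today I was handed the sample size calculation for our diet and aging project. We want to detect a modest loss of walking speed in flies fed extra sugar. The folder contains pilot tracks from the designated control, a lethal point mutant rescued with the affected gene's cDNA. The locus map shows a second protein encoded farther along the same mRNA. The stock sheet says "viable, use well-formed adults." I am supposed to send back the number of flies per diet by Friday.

I could take the pilot mean and variance and calculate a number today, but that assumes these flies walk normally. All I know is that they live.

The map gives me a reason to doubt it. A mutation in a shared mRNA might lower both proteins by changing its stability or translation, and our cDNA replaces just one. The second could be plentiful enough for survival and still limit movement. If the controls are already slow, the sugar effect could be masked, and adding flies would not repair the baseline.

My main request will therefore be a rescue carrying both intact coding sequences as they naturally lie, unless we can show that the second protein is spared. I will keep the promoter that already rescues, since switching to the native one would need separate validation.

To find out, I need replicated westerns of the second protein from wild type, unrescued mutants and each rescue, all sampled before the lethal stage. I will divide each band by its loading control and divide that by the wild-type ratio. Low values with the cDNA that recover with both genes would tell me the allele hits both.

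The instruction to use well-formed adults also bothers me, because it may be hiding incomplete rescue. I will score everything that emerges, look for defects tied to the second gene, and compare walking with background-matched wild type.

Someone will ask about overexpression. I can test that with zero, one and two copies in wild type, alongside matched insertion-site controls.

I should be clear that the precedent is a single allele at moi–dTgs1, with no established mechanism, and it says nothing direct about adult walking. On Friday I will send this plan. The final sample size will come from pilot tracks of whichever stock passes.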